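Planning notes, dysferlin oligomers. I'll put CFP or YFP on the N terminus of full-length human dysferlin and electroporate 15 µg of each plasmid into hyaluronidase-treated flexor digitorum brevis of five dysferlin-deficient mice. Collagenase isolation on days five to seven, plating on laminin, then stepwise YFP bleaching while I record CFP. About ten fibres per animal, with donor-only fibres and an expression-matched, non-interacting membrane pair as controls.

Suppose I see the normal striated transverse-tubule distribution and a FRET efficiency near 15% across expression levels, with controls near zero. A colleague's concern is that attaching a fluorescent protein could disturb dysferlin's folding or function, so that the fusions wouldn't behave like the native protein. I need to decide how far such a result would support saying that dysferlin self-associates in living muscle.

Let's draw the protein first. Dysferlin has a long cytoplasmic chain of C2 domains and a single membrane anchor near its C terminus. Our tag sits at the opposite end, away from membrane insertion, although it is next to the C2A domain, so your colleague's concern is reasonable.

What would the tag have to do to mislead us? It would have to create an association that native dysferlin lacks, for example by causing misfolding and aggregation. We would then expect retention in the reticulum, bright deposits or FRET that climbs with expression. Instead we have normal transverse-tubule striations and steady efficiency. A subtle defect in calcium binding or repair remains possible, but that would not readily manufacture 15% FRET in correctly targeted protein.

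Could crowding, or the weak tendency of CFP and YFP to stick together, supply the signal? Both should depend on surface density, and both should appear in our expression-matched membrane pair, provided it shares the tubule membrane and the same fluorescent protein variants. That pair reads near zero. It also argues against bleached YFP producing a cyan signal, while the donor-only fibres check for changes in CFP itself. Our 15% corresponds to a donor rise of about 18%, well clear of those controls.

So we would have good support for saying that dysferlin self-associates at the transverse tubules of living, isolated adult muscle fibres, as measured with expressed fusions. The deficient background helps, because little native protein competes for partners. FRET places the tags within roughly 10 nm, so it does not distinguish dimers from larger assemblies or prove direct contact without a bridging partner. A membrane-repair rescue assay would be needed to call the fusions fully functional, but the self-association claim need not wait for it.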